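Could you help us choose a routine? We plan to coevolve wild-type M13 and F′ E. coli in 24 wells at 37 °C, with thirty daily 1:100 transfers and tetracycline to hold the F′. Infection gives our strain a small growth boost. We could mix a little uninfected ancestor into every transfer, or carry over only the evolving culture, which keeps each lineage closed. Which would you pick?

The closed design makes one partner's survival depend mostly on its being passed from mother to daughter. When inheritance is leaky and carriage is optional, small losses have many generations to add up, and a passenger may last only if it keeps finding new carriers.

M13 doesn't integrate, and it sinks to roughly 5–15 copies per cell in established infections. That is probably why closed lines lose it, although host resistance hasn't been ruled out. Neither tetracycline nor the growth boost prevents this. Most of your wells could stop yielding phage by day twenty, and you would be describing bacteria adapting alone as coevolution.

Take the first option, since about 1% uninfected ancestor at each transfer can maintain the phage. Grow the ancestor overnight from frozen stock each time, dilute it 1:100, and add 2 µl to 196 µl of medium along with 2 µl of evolving culture. Adjust that dilution if the two cultures differ in density. This does introduce gene flow, so give your uninfected controls the same addition.

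Fast growth can outlast the phage, so test for it directly. Every five transfers and at the end, spot filtrate from all wells, controls included, on 0.7% agar seeded with ancestor, and run PCR on the negative populations.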